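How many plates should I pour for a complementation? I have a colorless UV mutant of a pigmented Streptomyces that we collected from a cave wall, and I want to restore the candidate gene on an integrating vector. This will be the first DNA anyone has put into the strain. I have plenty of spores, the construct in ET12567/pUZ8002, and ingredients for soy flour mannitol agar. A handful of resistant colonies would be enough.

The kind of plate matters more than the number. Some isolates give nothing on soy flour mannitol but conjugate readily on casein starch agar. Nobody can reliably predict which, so pour both, adding 10 mM MgCl₂. A liter of the latter takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7.

Put your construct into S17-1 too. If your strain tolerates methylated DNA, yields can rise tenfold or more. Allow ten days or longer, and save glossy, bald latecomers. Magnesium can make real exconjugants look that way, so restreak them on selective agar without it.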